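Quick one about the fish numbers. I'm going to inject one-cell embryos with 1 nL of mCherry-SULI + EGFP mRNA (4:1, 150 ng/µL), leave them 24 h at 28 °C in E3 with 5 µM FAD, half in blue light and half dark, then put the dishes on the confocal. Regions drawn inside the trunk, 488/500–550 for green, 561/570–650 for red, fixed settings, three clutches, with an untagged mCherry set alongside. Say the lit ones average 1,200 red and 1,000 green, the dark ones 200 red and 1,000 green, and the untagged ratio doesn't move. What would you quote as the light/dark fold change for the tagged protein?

The green channel is worth a thought, because FAD excites at 488 nm and emits in your collection window. However, it is a weak fluorophore, little should enter the embryo from a 5 µM bath, and the confocal rejects most fluorescence from outside your trunk regions. A background shared by both groups would also cancel here, since their greens are equal. To matter, it would have to differ substantially between light and dark, for example through flavin photolysis. That, or appreciable EGFP bleaching, should shift the untagged ratio, which stays put.

Red background matters more arithmetically because the dark signal is small. An unsubtracted 20 counts would turn 6 into about 6.6, and 50 would give about 7.7. Trunk autofluorescence at 561 nm is usually low at this age, so I would expect a modest correction at most, which you can take from uninjected siblings.

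I'd quote about sixfold higher in light than in dark, from red/green ratios of 1.2 and 0.2. The untagged control requires no further correction. Describe it as EGFP-normalised mCherry-SULI fluorescence at 24 hours, with the spread across your three clutches.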